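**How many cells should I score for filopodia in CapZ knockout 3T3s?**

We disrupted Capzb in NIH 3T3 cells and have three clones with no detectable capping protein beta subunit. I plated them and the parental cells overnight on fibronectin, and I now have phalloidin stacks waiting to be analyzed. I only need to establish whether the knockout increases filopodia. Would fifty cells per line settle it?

**Best answer**

No number of cells will make a negative conclusive if they all sat on fibronectin. On that coating, capping protein knockout fibroblasts can develop heavy stress fibers and more, larger focal adhesions, with no surplus of filopodia. The same cells can produce plenty when adhesion is weak.

Run it again with all four lines on untreated glass, on poly-L-lysine and on fibronectin (20 µg/mL, one hour). For poly-L-lysine, start with 0.01% for 30 minutes and rinse with water. Seed thinly, match the serum, and try 3, 6 and 18 hours instead of assuming overnight is right. Use the first time at which everything has attached and the parent has finished spreading. Go easy when fixing.

Then work out clone minus parent for each coating. If the excess appears only on glass or poly-L-lysine, fibronectin was hiding it. Take movies there too, because retraction fibers can fool you.

As for sample size, the increase on those surfaces has not been well quantified, so estimate it and the cell-to-cell variation from your pilot.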